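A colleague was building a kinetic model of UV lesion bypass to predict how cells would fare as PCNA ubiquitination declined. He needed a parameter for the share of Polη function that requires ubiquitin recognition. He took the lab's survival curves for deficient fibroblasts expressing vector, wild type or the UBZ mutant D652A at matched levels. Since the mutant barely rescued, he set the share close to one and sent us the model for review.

This parameter needs another measurement before the predictions can be trusted. It treats the entire D652A defect as lost recognition, yet Polη can rescue considerably with its whole UBZ gone. Point mutants can fare much worse and accumulate poorly on chromatin, for reasons that remain unproven. The model may thus exaggerate Polη's reliance on ubiquitin.

We recommend measuring survival for nuclear-targeted residues 1–511 and for a full-length PIP2 mutant, which controls for the missing C-terminal PCNA contact. Chromatin association should be measured by fractionation for all constructs, with and without UV. Should D652A prove both depleted and less protective than the truncation, the better parameter is (PIP2 mutant − truncation)/(wild type − vector), with each term being the dose at 37% survival. He should run a range around it, because truncating also removes RAD18, REV1 and regulatory contacts.

He should also compare the full-length PIP1/PIP2/PIP3 mutant with the truncation mutated in PIP1 and PIP3. If the gap widens, the model should allow PCNA binding and the UBZ to partly cover for each other.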